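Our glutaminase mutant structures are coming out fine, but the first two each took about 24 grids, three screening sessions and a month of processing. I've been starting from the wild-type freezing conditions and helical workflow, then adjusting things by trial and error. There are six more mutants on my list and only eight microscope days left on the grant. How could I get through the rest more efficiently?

I'd move the trial and error off the cryo microscope and run all six as a batch. First, review what finally worked for the two solved mutants. If they needed similar changes, make that your starting recipe.

Check all six by negative stain under your freezing buffer and ligand conditions, adding mass photometry or gel filtration if available. Mutations can shift glutaminase between dimers, tetramers and filaments, so sort them accordingly. Long filaments get your existing workflow, short filaments, tetramers and dimers get single-particle processing, and aggregators get buffer optimization first. Where several behave alike in assembly and activity, prioritize one. Flag mutations at a filament interface, especially any that lower the melting temperature, since these may give no filaments on grids despite a normal native gel.

Freeze four grids per mutant, using two concentrations and two blot times. With an autoloader, budget two days to screen, five to collect and one for rescue. Collect from the very grids that screened well, and use live processing to stop once the map answers your question, which may allow two mutants a day.

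For processing, blob-pick flagged mutants first, because filament tracing misses free particles. Wherever screening shows filaments, clone your best workflow and reuse its picking templates, with your solved map low-pass filtered to 20 to 30 Å as the reference. Refine twist and rise for each mutant, and check against a reconstruction without helical symmetry, since inherited parameters can give a convincing but wrong map. If filaments are flexible, go straight to local refinement of a central tetramer.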